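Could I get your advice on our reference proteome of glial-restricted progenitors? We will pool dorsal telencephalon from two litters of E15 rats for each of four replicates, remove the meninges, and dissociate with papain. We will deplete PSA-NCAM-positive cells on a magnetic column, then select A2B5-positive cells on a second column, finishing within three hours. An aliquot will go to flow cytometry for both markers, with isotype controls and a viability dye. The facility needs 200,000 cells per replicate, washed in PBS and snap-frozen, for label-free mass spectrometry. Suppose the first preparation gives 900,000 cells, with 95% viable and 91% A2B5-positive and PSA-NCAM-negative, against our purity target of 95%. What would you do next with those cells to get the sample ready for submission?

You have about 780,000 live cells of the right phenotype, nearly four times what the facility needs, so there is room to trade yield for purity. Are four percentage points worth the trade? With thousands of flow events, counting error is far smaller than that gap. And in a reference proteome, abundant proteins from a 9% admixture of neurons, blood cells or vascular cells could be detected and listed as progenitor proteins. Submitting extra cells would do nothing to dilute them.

Nor would reaching 95% make this a progenitor sample. These two markers serve well in spinal cord, but in E15 dorsal telencephalon only about one selected cell in five is a progenitor, and the rest are postmitotic neurons with the same surface phenotype. That rests on a small amount of experimental evidence and cannot be read from your flow plot, so confirm it with a βIII-tubulin stain on a small aliquot. If it holds, your 780,000 cells include fewer progenitors than the facility needs, and further sorting on these markers cannot separate them.

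A remedy that has worked experimentally is selective culture, in which progenitors expand while neurons attach weakly and die off. Put the remaining cells on fibronectin/laminin today, in serum-free DMEM/F12 with N2 supplement and 10 ng/mL bFGF. Passage twice over about seven days, discarding floating cells. Harvest when a sister well shows no βIII-tubulin-positive cells among roughly 300, then wash 200,000 cells in PBS and snap-freeze, treating every replicate alike. Your reference will describe culture-expanded progenitors, which may differ from those in the embryo, but freezing today would mostly describe neurons.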